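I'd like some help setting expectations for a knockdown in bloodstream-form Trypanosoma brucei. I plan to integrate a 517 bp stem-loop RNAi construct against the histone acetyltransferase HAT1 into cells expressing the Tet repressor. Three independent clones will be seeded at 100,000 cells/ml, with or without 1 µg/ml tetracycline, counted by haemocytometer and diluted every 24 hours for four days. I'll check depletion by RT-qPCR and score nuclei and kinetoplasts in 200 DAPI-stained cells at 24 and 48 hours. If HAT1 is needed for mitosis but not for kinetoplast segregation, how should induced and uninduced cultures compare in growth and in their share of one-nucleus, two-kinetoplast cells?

With a doubling time of roughly six to eight hours, your uninduced cells should reach about 0.8 to 1.6 million per ml each day. Crowding could narrow the growth difference, but it generally bites at around two million and above, so daily dilution back to 100,000 should be enough. Just include tetracycline in the fresh medium for the induced cultures.

Could induction itself produce the phenotype? Tetracycline at 1 µg/ml is a standard dose with little effect on these cells, and trypanosomes lack the interferon and PKR responses that make long double-stranded RNA toxic to mammalian cells. Even a 5% reduction in growth rate would give only about a twofold cumulative deficit over four days, and would not selectively stall nuclear division. That is small beside a real mitotic block.

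Timing matters more for the scoring. The mRNA can fall within hours, but existing protein must decay or be diluted. Three or four divisions would lower it roughly tenfold by 24 hours, so your two time points should catch the onset. Because kinetoplasts segregate before mitosis, affected cells will accumulate with one nucleus and two kinetoplasts (1N2K). Some may then replicate their kinetoplasts again, so score single-nucleus cells with more than two separately.

I would expect induced cultures to slow from about day one or two and fall progressively behind, while uninduced cultures keep growing roughly tenfold daily. The 1N2K share should rise above its usual level of roughly 10 to 20%, probably more clearly at 48 hours, with fewer normal 2N2K cells and some cells carrying extra kinetoplasts. The size of the rise depends on depletion, but a change from 15% to 30%, or 30 versus 60 of your 200 cells, would be readily visible.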